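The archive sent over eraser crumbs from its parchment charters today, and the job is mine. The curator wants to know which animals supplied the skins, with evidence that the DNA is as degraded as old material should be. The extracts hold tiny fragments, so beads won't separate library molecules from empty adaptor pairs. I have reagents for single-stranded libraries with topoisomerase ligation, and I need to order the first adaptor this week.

Most people would order it with a uracil and chew up the dimers with UDG and APE 1, trusting the earlier copying step to save the damage. I can't rely on that. The second adaptor goes onto the parchment strand itself, and the copy is still unfinished when UDG reaches that strand's deaminated cytosines. I could end up with a flat 3′ C-to-T curve and wrongly doubt the sample. Yield and mapping rate wouldn't alert me, and the 5′ curve would, oddly, still rise.

So I'll order a short, 5′-phosphorylated, HPLC-purified adaptor with an abasic dSpacer in that uracil's position, and use neither enzyme. I'll ligate, copy with Taq, add the second adaptor, purify, fill in for five minutes at 72°C, and amplify with a polymerase that reads through uracil.

The price is weaker dimer suppression at the lowest inputs, which crumbs may well give me. A dilution series and a blank will locate that limit. Since the evidence comes from very little material, I want to see C-to-T at both ends in shallow reads before processing every charter.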